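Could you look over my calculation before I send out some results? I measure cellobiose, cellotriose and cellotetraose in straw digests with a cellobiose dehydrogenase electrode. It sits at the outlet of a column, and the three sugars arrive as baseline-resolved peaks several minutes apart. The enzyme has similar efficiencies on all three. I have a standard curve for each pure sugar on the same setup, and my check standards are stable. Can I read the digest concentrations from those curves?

A hasty correction for chain-length preference would make your longer sugars come out too low. That concern belongs to reactions in which different chains meet the dehydrogenase together, where longer ones may outcompete shorter ones despite similar constants. There you would measure each substrate and product in the mixture.

Your column delivers the sugars one at a time, just as it delivers the standards. Integrate each peak, confirm that it lies within the calibrated range, read the concentration from that sugar's curve, and multiply by the dilution factor. You can report those values.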